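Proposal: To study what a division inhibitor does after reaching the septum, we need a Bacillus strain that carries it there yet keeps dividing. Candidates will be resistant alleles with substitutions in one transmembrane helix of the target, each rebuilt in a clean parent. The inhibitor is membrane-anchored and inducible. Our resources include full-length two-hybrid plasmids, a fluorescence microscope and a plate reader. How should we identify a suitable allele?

Review: Hidden suppressors would ordinarily concern me, but rebuilding each allele in a clean parent deals with them.

The delicate step is selecting for something that has been retained. An indirect assay is a poor filter for that if it gives the same answer whether the real association survives or not. Interaction reporters using whole proteins can behave this way. The reason is unknown, although high expression or contacts elsewhere in the proteins might be involved.

Here the convenient filter would be the existing plasmids. For this pair, a substitution in the target's helix can essentially eliminate septal recruitment while full-length two-hybrid colour looks unchanged. You could therefore choose a supposedly tolerant strain and spend the project studying an inhibitor that never arrives.

Select by microscopy first. Each allele should replace the native gene, so that no wild-type target remains to recruit the inhibitor. Image fluorescent inhibitor with an independent division marker, and score the fraction of rings that contain it. Confirm that the fusion is intact and similarly abundant across strains. If it is rapidly degraded, delete the responsible protease in all of them.

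Next, retest two-hybrid binding using only the inhibitor's transmembrane segment, which suffices for localization, with the full-length protein alongside. Reject alleles that show diffuse inhibitor and reduced segment binding. Allow for the possibility that none will qualify, and advance a candidate as tolerant only if its rings still recruit the inhibitor.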